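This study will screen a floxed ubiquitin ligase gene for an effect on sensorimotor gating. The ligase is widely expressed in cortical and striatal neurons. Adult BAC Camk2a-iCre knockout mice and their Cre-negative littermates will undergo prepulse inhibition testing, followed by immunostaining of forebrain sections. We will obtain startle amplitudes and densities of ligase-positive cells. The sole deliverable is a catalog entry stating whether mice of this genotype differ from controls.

Rationale. Alongside projection neurons, this driver recombines in close to 80% of striatal cholinergic interneurons. That becomes a problem when a phenotype is attributed to one cell type, which requires co-staining for choline acetyltransferase and, if the interneurons lose the protein, a more selective manipulation. Our entry will state only whether the genotype has an effect. Any contribution from interneurons is part of that effect, so the ordinary littermate comparison answers the question.

Animals. All mice will be homozygous for the floxed allele, and both sexes will be included. Group size will be fixed beforehand by a power calculation based on the smallest difference worth cataloging. Exclusion rules for equipment faults and absent startle responses will also be set in advance.

Testing. Genotypes will be balanced across chambers and sessions, and the operator will work from coded identities. After acclimation, each mouse will receive pulse-alone and prepulse trials in pseudorandom order.

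Outcome. For each animal and prepulse intensity, percent inhibition will be 100 × (1 − mean startle with prepulse ÷ mean startle to the pulse alone). Pulse-alone amplitude will be reported too, because baseline startle affects how that percentage is interpreted.

Confirmation of the knockout. Matched sections from both groups will be stained together for the ligase. Positive cells will be counted per square millimeter and averaged within each mouse to document protein loss.

Statistics. A mixed model will include genotype, sex and prepulse intensity as fixed effects, with litter and mouse as random effects. The genotype difference and its 95% confidence interval will be the primary result.

Reporting. The entry will name the exact driver and allele. If the interval excludes zero, we will list the knockout as having altered prepulse inhibition. Otherwise, we will record that no difference was detected and give the interval.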